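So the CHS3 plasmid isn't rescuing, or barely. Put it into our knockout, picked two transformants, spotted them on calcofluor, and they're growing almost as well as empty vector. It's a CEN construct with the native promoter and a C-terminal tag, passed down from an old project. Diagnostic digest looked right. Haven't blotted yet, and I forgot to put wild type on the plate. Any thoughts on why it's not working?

My first suspect is plasmid loss if you spotted on YPD, since cells that lose CHS3 become resistant and take over the spot. Without wild type, though, you can't yet tell whether the plates worked.

1. If the plasmid is being lost, maintain selection in both cultures and plates. You can check by replica plating the calcofluor survivors onto selective medium.
2. The dye may be too weak, especially in unbuffered synthetic medium, where it precipitates. Buffer to pH 6 to 6.5 with 50 to 100 mM MES and use fresh dye at 50 and 100 µg/mL.
3. The construct may have a mutation that a digest would miss, so send it for whole-plasmid sequencing now.
4. The tag may reduce function. C-terminal Chs3 fusions can work, but compare yours with untagged CHS3.

Repeat with tenfold dilutions of four transformants, alongside wild type and knockout carrying empty vector. If wild type grows well, fix the plates.

For an answer today, stain selectively grown cells with calcofluor. Bright bud scars mean the plasmid works and the plate assay is at fault. If they look like the knockout, blot for the tag, heating samples at 37 to 50°C because boiling can aggregate Chs3. Should a verified untagged plasmid also fail, recheck the knockout's identity.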